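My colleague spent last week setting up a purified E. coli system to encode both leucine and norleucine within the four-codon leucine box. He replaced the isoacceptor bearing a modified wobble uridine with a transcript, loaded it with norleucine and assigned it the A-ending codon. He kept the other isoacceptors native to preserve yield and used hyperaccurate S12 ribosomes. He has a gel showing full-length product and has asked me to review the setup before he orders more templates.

Replacing only the broad wobble reader is the usual shortcut, but it leaves a weak transcript facing strong native rivals. These ribosomes reject third-position G:A pairs yet tolerate C:A (anticodon base first), so the native reader of the G-ending codon can insert leucine at norleucine sites. Neither a gel nor intact mass distinguishes these isomers.

He should keep the ribosomes and use transcripts for every competing isoacceptor. Before ordering templates, he should charge each with a different leucine isotopologue, mix them equally, and assign each codon by its reporter's isotope-corrected peak shares, then recheck with labeled norleucine.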